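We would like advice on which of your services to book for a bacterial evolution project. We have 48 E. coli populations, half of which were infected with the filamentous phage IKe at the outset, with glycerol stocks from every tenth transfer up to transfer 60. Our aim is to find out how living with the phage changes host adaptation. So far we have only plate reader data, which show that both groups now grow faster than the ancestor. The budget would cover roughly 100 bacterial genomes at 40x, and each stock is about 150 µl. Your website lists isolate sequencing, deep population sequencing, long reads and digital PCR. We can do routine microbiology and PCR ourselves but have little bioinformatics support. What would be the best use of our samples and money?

I would spend most of the budget on deep population sequencing at transfer 60. Your allowance equals about 4,000x in total, enough for all 48 populations at roughly 70x plus the ancestor, subject to library costs. That reveals mutations above about 10% frequency and shows which genes change repeatedly in each group.

1. First, check the endpoint populations, including controls, for IKe by PCR and by spotting filtrates on the susceptible ancestor, and test colonies to estimate carriage. Filamentous phages can be lost during serial transfer, and faster growth does not show that yours remains. Where it has disappeared, work back through the stocks. If many lines lost it, sequence an earlier, still infected transfer with matching controls instead.
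2. Scrape stocks without thawing, grow briefly, and make duplicates alongside the DNA preps.
3. Sequence the ancestor and two infected populations first, because phage DNA can consume many reads.
4. Book the remainder with analysis included, requesting breseq in polymorphism mode and a table of mutated genes by treatment.
5. Follow interesting mutations through earlier stocks by PCR and Sanger sequencing, and compete evolved populations against a marked ancestor, bearing in mind that phage can spread between competitors.

Isolate sequencing, at two clones per population, is better if you must analyse the data yourselves or want to know which mutations occur together, but it misses much of the diversity. Save long reads for suspected rearrangements, and digital PCR for questions about phage copy number. Include the plasmid encoding IKe's pilus receptor in your reference, since it is a likely site of resistance.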